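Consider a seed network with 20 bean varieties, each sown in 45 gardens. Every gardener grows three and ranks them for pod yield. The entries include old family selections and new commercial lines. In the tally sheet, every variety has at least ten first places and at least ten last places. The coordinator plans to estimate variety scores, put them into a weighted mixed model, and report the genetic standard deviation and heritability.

When would that plan mislead her? It tends to understate genetic SD when the spread is around twice the residual SD or more and replication is limited. Some varieties then win or lose nearly every time, acquire huge variances, and drop out of the weighted fit.

Now look at her tally. Every bean wins often and loses often. There are plenty of upsets to locate each one, so neither tail will lose its weight. Her 45 gardens also exceed the 30 or so that generally serve for a modest spread. She should go ahead.

She fits a Thurstonian model, fixing residual variance at one and a reference mean at zero. From the covariance matrix she derives a quasi-variance q for each score. She then fits score = intercept + random variety effect + error by REML, weighting by 1/q, and reports the square root of the variety variance in residual SD units.

Cullis heritability follows as 1 − v/(2 × genetic variance), with v the average prediction error variance of pairwise differences. As always, a value below about 0.25 is unreliable and may be too high.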